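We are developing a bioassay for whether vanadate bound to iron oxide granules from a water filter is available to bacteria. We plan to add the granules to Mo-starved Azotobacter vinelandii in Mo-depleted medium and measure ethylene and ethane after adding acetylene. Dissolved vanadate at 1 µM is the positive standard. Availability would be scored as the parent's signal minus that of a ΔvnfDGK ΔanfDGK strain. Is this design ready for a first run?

Change the score first, because even your positive standard could come out at zero. Given vanadate under severe Mo depletion, the deletion strain can produce parent-level ethylene with the same ethane fraction, around 0.6%. It amasses NifDK and still has the genes to build FeV-co, which may end up in that protein. You could therefore call available vanadium unavailable.

Run each strain with granules, with dissolved vanadate and with no added vanadium. Subtract only cell-free blanks containing matching additions. Include ΔnifDK as a candidate reporter, and blot for NifDK, VnfK and VnfG before assigning either gas to a protein.

For the dissolved standard, calibrate for roughly 1.6–1.9 nmol ethylene/min/mL at OD600 1 from all three strains. The granules may also release Mo, so separate the cells from them and measure cellular Mo by ICP-MS. Aim below 0.7 pmol/mL at OD600 1, allowing about 0.2 nmol ethylene/min for each pmol.

The cofactor explanation is unconfirmed, and these expectations do not cover granules or vanadium-free cultures. Establish a vanadate dose response in your chosen reporter before scoring any material.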